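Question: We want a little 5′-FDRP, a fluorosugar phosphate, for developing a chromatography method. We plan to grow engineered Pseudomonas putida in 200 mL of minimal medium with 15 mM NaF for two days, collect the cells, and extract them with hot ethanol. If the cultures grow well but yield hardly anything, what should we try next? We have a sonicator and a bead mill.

Best answer: Look at what you pour away before extracting. Any split into kept and unwanted portions loses whatever favours the unwanted one. Tea analysts meet this when added water weakens their alkaloid signal, probably because the alkaloids stay in a discarded aqueous layer. Your equivalent is the spent medium, and harder cell breakage cannot retrieve anything from that.

In fluoride-fed P. putida, most 5′-FDRP is in the medium, charged though it is. Good growth can mask membrane damage, although nobody has separated leakage from export. Save the supernatant and wash, and assay them beside the extract using submicromolar standards. Then collect from the supernatant, expecting dilute material, roughly 0.1–0.2 µg per milligram of dry cells.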